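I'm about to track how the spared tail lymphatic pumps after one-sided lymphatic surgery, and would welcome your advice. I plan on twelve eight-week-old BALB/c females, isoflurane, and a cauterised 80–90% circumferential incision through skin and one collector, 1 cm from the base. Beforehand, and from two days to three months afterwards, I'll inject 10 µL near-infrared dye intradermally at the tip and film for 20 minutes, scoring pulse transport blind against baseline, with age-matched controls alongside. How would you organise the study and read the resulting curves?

Your dye deserves a thought because you'll inject it repeatedly. Free indocyanine green lingers in skin and can depress pumping, so I'd choose a PEG-conjugated tracer and image residual fluorescence before each injection. The 10 µL also loads the lymphatics, but identically injected controls share that effect.

Isoflurane dampens contractions and cools the tail. It would have to differ systematically between groups to create a false recovery curve, which is unlikely with fixed depth, timing and tail temperature.

Cautery also interrupts dermal lymphatics and inflames nearby tissue. That may contribute early, but it is part of the surgery you are studying, and the collector should remain functional if you keep heat away from it. You would need a collector-sparing incision sham only to attribute changes specifically to severing the other vessel.

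I'd go ahead, imaging both groups at baseline, days 2, 7, 14 and 28, then monthly. Confirm that dye crosses the wound only on the spared side, film the same segment, and record pulse frequency, amplitude, transport and tail diameter. Plot each mouse against its baseline, then against controls. An early dip is likeliest, with a return indicating recovery, an overshoot suggesting compensation, and a sustained deficit indicating lasting pump impairment.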